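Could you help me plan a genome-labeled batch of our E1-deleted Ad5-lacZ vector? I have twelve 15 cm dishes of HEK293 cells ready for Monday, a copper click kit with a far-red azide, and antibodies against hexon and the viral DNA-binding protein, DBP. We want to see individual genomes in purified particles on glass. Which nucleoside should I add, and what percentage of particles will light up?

Hold the dishes until you have run a coverslip pilot. Your kit would normally be paired with ethynyl-deoxycytidine (EdC), but HEK293 cells replicate adenoviral DNA without useful EdC labeling. You would probably purify dark particles, and opening their capsids cannot expose an absent label.

Order 5-vinyl-2′-deoxyuridine (VdU) and acridine orange–6-methyl-tetrazine (AO-6MT). Ordinary tetrazine dyes are no substitute, because they lack the intercalation that speeds detection.

1. Pulse infected HEK293 coverslips from 16 to 20 hours, titrating VdU up to 50 µM.
2. Fix, quench, permeabilize, and immunostain DBP in far-red. Apply fresh 50 µM AO-6MT in PBS for 4 hours at 37°C, without copper. Signal should overlap DBP and exceed that of infected controls lacking VdU.
3. For the batch, keep VdU present from 4 hours until harvest, since late-replicated DNA is preferentially packaged. Compare infectious yield with an unlabeled culture.
4. Bind purified particles to polylysine coverslips, fix, quench, and stain with anti-hexon and AO-6MT. Heating them open is unnecessary.

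The percentage must be measured. Divide click-positive hexon spots by all hexon spots, taking the cutoff from unlabeled particles stained alongside.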